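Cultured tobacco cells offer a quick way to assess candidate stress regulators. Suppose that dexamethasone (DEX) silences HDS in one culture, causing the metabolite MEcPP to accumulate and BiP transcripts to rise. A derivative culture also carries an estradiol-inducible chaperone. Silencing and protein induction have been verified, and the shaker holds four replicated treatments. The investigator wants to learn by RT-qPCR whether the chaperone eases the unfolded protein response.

Include the parental culture with both inducers from the outset, ahead of unstressed baselines. In Arabidopsis, estradiol itself can dampen MEcPP-triggered unfolded protein response markers without any estradiol-inducible construct, while silencing and MEcPP remain unchanged. Testing only the derivative could therefore credit the chaperone with its inducer's effect. Evidence is limited, and tobacco may differ.

Give both cultures DEX, with either estradiol or vehicle. Calculate Ct(reference) − Ct(BiP) per flask. Subtract the parent's mean estradiol response from the derivative's, and test this difference as the genotype × estradiol interaction in a two-way ANOVA.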